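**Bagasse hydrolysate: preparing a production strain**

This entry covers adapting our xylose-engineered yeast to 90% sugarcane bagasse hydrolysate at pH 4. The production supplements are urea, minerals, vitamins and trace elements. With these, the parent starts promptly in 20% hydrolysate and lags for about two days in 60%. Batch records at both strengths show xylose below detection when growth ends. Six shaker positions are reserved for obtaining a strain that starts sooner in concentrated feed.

Evolve all six lines directly in production medium. Yeast extract is useful when poorly nourished cultures stop before consuming xylose, leaving that ability unselected. Our cultures finish their xylose on the cheap supplements, so there is no such gap to correct.

1. Prepare hydrolysate with 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements. This adapts the cells to the nutrients they will receive in production.
2. Buffer with 50 mM potassium hydrogen phthalate and adjust to pH 4. Otherwise, acetate consumption raises the pH and eases the stress.
3. Begin at 20% hydrolysate, where the parent grows readily. Add 20 g/L xylose below 30% hydrolysate and 10 g/L from there up to 50%, because diluted feed supplies little sugar.
4. Start each passage at OD600 0.1 or less. Crowded cultures can endure inhibitors without any heritable improvement.
5. Transfer as the growth curve flattens, and confirm that the xylose is gone. If a line later settles at a low density with xylose remaining, branch it into 10 g/L yeast extract to help it reach that sugar again.
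6. Raise the hydrolysate strength when lag and final density no longer improve, working toward 90%. This renews the selection as the cells adapt.
7. Streak out every line and test single colonies in concentrated production medium, since members of one population can differ. Use real hydrolysate, because growth on clean xylose does not establish its use among inhibitors.
8. Rank isolates by residual xylose and final biomass, and then by lag. An early start is worth little if sugar is wasted.
9. Repeat the tolerance test after installing any production pathway, because the modification can lengthen the lag.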